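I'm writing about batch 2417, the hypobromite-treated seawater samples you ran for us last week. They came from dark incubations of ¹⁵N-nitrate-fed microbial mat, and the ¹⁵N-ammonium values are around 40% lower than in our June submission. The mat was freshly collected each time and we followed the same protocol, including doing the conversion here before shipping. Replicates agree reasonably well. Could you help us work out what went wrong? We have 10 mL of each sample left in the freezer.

My first suspect is incomplete hypobromite conversion. The reagent weakens during storage, so the same protocol can give uniformly low values with good replicates. A real difference between the mats is also quite possible, and your frozen samples should separate the two.

These are the causes I'd consider, likeliest first:

- The reagent was weak, or was consumed by extra organic matter or sulfide. Prepare fresh hypobromite iodine and keep it strongly alkaline, since magnesium in seawater removes hydroxide.

- The mat behaved differently. It may have reduced less nitrate to ammonium, or held more unlabelled nitrate that diluted your tracer.

- Gas escaped after conversion, or our calibration was off. Please send the June batch number so we can compare standards and air backgrounds for both runs, along with the reagent's age and results for any ¹⁵N-ammonium standards you converted. Standards that were also 40% low would point firmly to an analytical cause.

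For the quickest test, thaw three or four representative samples and keep the rest frozen. From each, convert 2 mL with fresh reagent, 2 mL with the previous reagent if you still have it, and 2 mL with fresh reagent plus a ¹⁵N-ammonium spike that roughly doubles the expected signal. Use another 1 to 2 mL for total ammonium. Include blanks and seawater standards with both reagents, use new caps, and finish the helium purge before adding anything alkaline, or you will strip out ammonia. Send us the expected concentrations first so we can confirm that 2 mL gives enough signal.

If fresh reagent restores the values, reconvert the remaining samples rather than applying a blanket correction. If standards recover well but spikes don't, the matrix is interfering, so dilute, add more reagent or use standard additions. If both recover and the samples stay low, the difference probably arose in the incubation. In that case, total ammonium production similar to June's suggests tracer dilution, while lower production suggests a less active mat.

With your next collection, freeze some mat just after labelling so its nitrate content and enrichment can be measured.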